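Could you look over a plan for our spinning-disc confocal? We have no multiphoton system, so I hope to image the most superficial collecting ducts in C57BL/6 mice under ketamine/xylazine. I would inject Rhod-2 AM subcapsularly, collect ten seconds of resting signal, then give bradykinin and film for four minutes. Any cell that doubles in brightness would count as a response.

Change the loading first, because subcapsular Rhod-2 AM scarcely labels mouse collecting ducts, even alongside sulfinpyrazone. Deliver 10 µM by tubular or interstitial micropuncture, running 5–10 nl/min for 15–20 minutes.

This works for multiphoton imaging, so check that your confocal resolves labelled duct cells, and film a vehicle injection. In multiphoton recordings, some cells roughly triple in brightness unprovoked, which would pass your doubling threshold. Drop that rule, extend the resting recording to four minutes, and accept a bradykinin effect only if peaks become larger or more frequent relative to both baseline and vehicle.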